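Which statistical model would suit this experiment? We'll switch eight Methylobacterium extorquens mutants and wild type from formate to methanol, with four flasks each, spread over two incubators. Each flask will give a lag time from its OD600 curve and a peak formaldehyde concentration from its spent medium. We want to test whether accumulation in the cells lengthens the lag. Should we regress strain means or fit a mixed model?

**Accepted answer:** In either model, your predictor is measured on the opposite side of a membrane from the quantity in your hypothesis. Such a proxy works only if the relation between inside and outside is similar across groups. Mutations can change that relation, and the resulting bias belongs to the strain, so replication won't average it away.

Imagine a mutant that lags because it keeps losing carbon, partly as formaldehyde. It lands in the upper right of your plot, strengthens the slope, and is counted as evidence for accumulation that never occurred.

This is a real possibility in M. extorquens. Medium formaldehyde can be several times the wild-type value in a lagging mutant whose internal concentration and survival are both ordinary. Even a strong correlation with lag therefore fails to establish buildup.

Collect a direct predictor. Begin near OD600 0.2 and harvest 5 mL every two to three hours throughout the lag, because the internal peak can come hours before the external one. Plate for viability each time. Drain the pellets completely, bead-beat them in a recorded volume of buffer, and measure the lysates with Purpald. Internal concentration is lysate concentration × resuspension volume ÷ total cell volume. Then fit your mixed model to the internal peaks, with strain as a random effect and incubator as a block, and check whether high peaks coincide with falling counts.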